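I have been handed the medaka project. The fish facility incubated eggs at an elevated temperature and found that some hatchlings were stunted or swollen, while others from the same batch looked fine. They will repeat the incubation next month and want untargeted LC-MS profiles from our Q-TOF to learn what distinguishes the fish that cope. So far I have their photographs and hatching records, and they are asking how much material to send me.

The number of usable features need not grow with the amount of tissue. With a sensitive Q-TOF, a single four- or five-day zebrafish larva can match ten after quality filtering. Saturation and ion suppression might explain that, but the explanation is untested.

This matters because my reflex would be to request twenty hatchlings per vial, which would mix the fish that cope with those that don't. Even sorted pools would conceal the variation within each class. I want every profile attached to one photograph.

I cannot assume medaka will behave the same way, especially as findings are mixed even among zebrafish labs. I will ask for spare hatchlings first, in ones, twos and tens. Each vial gets freeze-dried, bead-milled in 500 µL of 80% isopropanol and spun down. After filtering against blanks, a dilution series and repeated reference injections, I will compare counts. I will also check key metabolites and their precision, because equal totals guarantee neither.

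If singles hold up, I will request 8–12 individually scored and frozen hatchlings per temperature, plus spare controls for a quality-control pool.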